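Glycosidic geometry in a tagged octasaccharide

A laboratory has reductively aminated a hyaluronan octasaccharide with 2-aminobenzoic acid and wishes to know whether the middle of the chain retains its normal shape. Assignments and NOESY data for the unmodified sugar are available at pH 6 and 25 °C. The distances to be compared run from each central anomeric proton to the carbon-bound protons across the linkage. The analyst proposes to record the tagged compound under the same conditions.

NOESY cross-peaks arise when protons within roughly 5 Å transfer magnetization by cross-relaxation. A proton that exchanges rapidly with water loses that magnetization, and its cross-peaks fade. This becomes a difficulty when a linker structure requires both the tag's aniline NH and the amide NH of the opened GlcNAc. Such work calls for a screen from pH 6 to about 10, with 9.4 as the leading candidate, followed by a chemical shift check against pH 6.

Here, every proton of interest is bound to carbon and does not exchange with water during the experiment. Raising the pH would gain nothing, and the analyst's proposal is correct.

Prepare the sample at pH 6, matching the solvent and salt of the reference, and acquire at 25 °C with the same mixing time. Assign the proton and carbon shifts, then compare the cross-peaks across each central linkage, scaling them to a fixed distance within a ring. If shifts and scaled intensities agree, those residues can be given the known conformation of hyaluronan. A weak or missing aniline NH has no bearing on that conclusion.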